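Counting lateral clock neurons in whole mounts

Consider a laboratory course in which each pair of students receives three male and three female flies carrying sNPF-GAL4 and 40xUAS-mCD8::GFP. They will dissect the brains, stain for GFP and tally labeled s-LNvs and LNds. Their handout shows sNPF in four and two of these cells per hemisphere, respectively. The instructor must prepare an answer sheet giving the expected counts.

Enter about zero for females and under 0.5 of each class per hemisphere for males. The handout maps the peptide, but the driver reproduces that pattern only partly and rarely labels these neurons, even with this strong, antibody-stained reporter. Because the estimates rest on little evidence from one line, check the course stock beforehand. Fix each sex around ZT20, identify the neurons by Timeless and PDF, and score GFP within them. Bright mushroom bodies alongside GFP-negative clock cells indicate a successful preparation and do not show that the peptide is absent.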